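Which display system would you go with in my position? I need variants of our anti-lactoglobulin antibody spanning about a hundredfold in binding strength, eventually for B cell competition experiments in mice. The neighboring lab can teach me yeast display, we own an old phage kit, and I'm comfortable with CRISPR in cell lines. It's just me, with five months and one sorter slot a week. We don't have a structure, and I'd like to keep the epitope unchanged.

I'd use yeast display. You have a teacher next door, and it lets you sort for defined affinities and measure them without purifying each clone. If your parent binds in the low nanomolar range, build the series downward, which is much easier and suits B cell competition.

1. In month one, display the parent, preferably as a Fab, since scFvs can multimerize. Confirm binding by titrating biotinylated antigen.
2. In month two, make an error-prone library of about a million clones with one or two amino acid changes each. Mutating only the heavy chain lets all your mice share one light chain.
3. Through month three, do two or three sorts with antigen near the parent's Kd, raising it for weaker binders. Gate on binding relative to display and collect several bins. Sequence about 50 clones and titrate 20 on an analyzer.
4. In month four, express eight to ten as Fabs and measure kinetics by SPR or BLI, ideally at 37°C. Beta-lactoglobulin can dimerize, so immobilize it and keep the Fab in solution to avoid avidity. Start knocking these variants and the parent into a B cell line.
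5. In month five, check that surface expression and basal signaling match, since either could confound competition. Gating on equal surface Ig, titrate labeled antigen and follow its loss after adding excess unlabeled antigen. Use those results to choose four or five variants, spaced about three- to fivefold apart. Soluble affinities should separate strong from weak binders, but variants within severalfold may change order as BCRs, so follow the cells if they disagree.

One or two substitutions rarely move an epitope. Confirm that the parent blocks each variant and, since blocking only shows overlap, compare binding to a few antigen mutants if you can.

Alongside the library, I'd order 15 to 20 single alanine substitutions in the heavy chain CDRs, concentrating on CDR3 and aromatic residues. These need no sorting, provide your fallback, and may deliver the whole range by themselves.

Phage is better for very large libraries or if you lose sorter access, but panning gives poor control over intermediate affinities. CRISPR-based mammalian display wins if you only need to screen a small designed panel directly as BCRs.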